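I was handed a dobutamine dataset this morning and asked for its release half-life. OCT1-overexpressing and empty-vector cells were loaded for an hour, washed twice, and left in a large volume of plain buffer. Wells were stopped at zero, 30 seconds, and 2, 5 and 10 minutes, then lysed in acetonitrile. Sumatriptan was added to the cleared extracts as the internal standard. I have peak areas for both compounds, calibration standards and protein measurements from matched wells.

Seeing two OCT1 substrates together makes me check the order of additions. When a second substrate is put outside living, preloaded cells, it can inhibit efflux and roughly double retention within two minutes, possibly by accumulating inside. In that setting, neither a concentration well below Km nor a lack of uptake inhibition would reassure me.

Here, though, sumatriptan went into the extracts after lysis. It never met a working transporter, and release took place in buffer alone. It cannot have altered the time course, so I can do the ordinary analysis.

I'll convert the dobutamine-to-standard peak area ratios to amounts using the calibration curve, normalize to protein, and express each value as a fraction of that cell line's time-zero content. Then I'll plot the natural logarithm against time. If it is straight, its slope is −k and the half-life is ln(2)/k. If it bends, I'll report the interpolated time to half the starting content and describe the shape. I'll show the empty-vector curve alongside to indicate release without added OCT1.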